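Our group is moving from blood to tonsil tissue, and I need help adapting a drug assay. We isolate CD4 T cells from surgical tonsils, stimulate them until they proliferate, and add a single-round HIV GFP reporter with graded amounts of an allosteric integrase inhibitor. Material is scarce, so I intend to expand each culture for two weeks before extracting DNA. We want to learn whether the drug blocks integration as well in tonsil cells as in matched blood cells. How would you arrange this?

Proviruses per cell in a growing culture record both how many integrated and how well their host cells multiplied afterward. Primary T cells expressing an HIV reporter appear to fall behind, whereas those with silent copies persist. If your inhibitor also silences, two weeks of expansion could drain the controls of proviruses and hide its effect. Unequal growth in tonsil and blood cultures could then resemble unequal drug sensitivity.

Spend your scarce cells on a sample around day 3. Quantify integrated copies with nested Alu-LTR qPCR against a single-copy gene, since total viral DNA still includes unintegrated forms. Express each dose relative to that tissue's vehicle, and compare those curves.

Keep the remainder growing and repeat the assay around day 7. For each tissue, calculate R = day 7 copies/day 3 copies. When R(dose)/R(vehicle) increases with dose, later harvests overstate residual integration, even with Alu-LTR qPCR.

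This selection is inferred from few donors and may differ in tonsil cells, so let your retention values decide whether later sampling is usable.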